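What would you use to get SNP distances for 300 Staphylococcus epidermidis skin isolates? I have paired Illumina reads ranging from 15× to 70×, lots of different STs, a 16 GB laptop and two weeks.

I'd use SKA2 in two stages, first splitting the collection into lineages and then calculating distances within each. It's fast and needs no reference, which suits such a diverse species, but it undercounts SNPs between distant isolates.

Trim with fastp and assemble with Shovill using SKESA, one isolate at a time, allowing several days. Run mlst, and check for assemblies well above 2.5 to 2.7 Mb, since skin cultures are often mixed. Then group by ST or Mash distance.

Within each group, run `ska build` on the reads with `-k 31 --min-count 3`, followed by `ska distance`. Small groups should fit within 16 GB. The default count of 5 drops real k-mers at 15 to 20×, which can hide most SNPs and make isolates look falsely close. Before the full run, use `ska cov` at the same k on your shallowest isolates to confirm that 3 separates errors from real k-mers. Also downsample a related pair of 70× isolates to 15× and check that their distance holds, since some SNPs may still be missed at that depth.

For close pairs that matter, or a publishable lineage tree, use Snippy against a same-ST reference, then Gubbins and snp-dists. That's slower, but removes recombination, which is common in S. epidermidis. Watch the callable fraction in the shallow samples. If you need distances across all STs, map everything to one reference such as ATCC 12228 and treat the core SNP counts as a broad overview.

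Time ten isolates first, and delete intermediate files as you go, because disk space may run out before memory does.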